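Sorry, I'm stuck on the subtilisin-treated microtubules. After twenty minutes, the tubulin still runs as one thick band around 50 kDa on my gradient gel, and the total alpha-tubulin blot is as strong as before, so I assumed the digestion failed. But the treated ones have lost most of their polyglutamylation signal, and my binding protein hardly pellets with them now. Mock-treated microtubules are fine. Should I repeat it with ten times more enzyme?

No, keep the enzyme where it is, because your digestion appears to have worked. Subtilisin removes the short C-terminal tails, leaving a core that still runs near 50 kDa and reacts with antibodies against the tubulin body. Those tails carry the polyglutamylation and probably your protein's binding site. Ten times more enzyme risks damaging the core.

Three checks would settle it:

1. Run 1 to 2 µg of mock, treated and a mixture of both on a long 7.5 to 10% gel. Thick bands on a gradient gel easily hide the small shift.
2. Blot separately for the alpha and beta tails, checking your antibodies' epitopes first. Beta is usually cut sooner and carries much of the glutamylation, so alpha may still be partly intact.
3. Confirm that equal amounts of treated and mock tubulin pellet, and that your binding protein is full length in the supernatant. Leftover subtilisin could digest it and mimic lost binding. To prevent that, stop with 2 mM fresh PMSF, pellet through a warm glycerol cushion and resuspend in buffer with taxol.

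If the polymer and your protein are intact, you can conclude that binding depends on the tails, though not specifically on glutamylation. Only if you need both tails completely removed would I extend the digestion, trying 40, 60 and 90 minutes.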